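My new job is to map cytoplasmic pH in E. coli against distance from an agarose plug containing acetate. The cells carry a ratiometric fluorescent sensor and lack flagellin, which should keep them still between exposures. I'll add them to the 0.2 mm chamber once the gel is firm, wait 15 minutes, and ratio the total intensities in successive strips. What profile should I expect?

I'd like to say lowest pH at the edge, recovering outwards. But a strip yields a ratio whether or not anything lives in it, and I'm trusting the filling step to carry passive objects up to an existing wall. Flow can bypass the liquid nearest a wall, leaving diffusion to finish the delivery.

At about 0.2 µm²/s, my cells wander only some 20 µm in 15 minutes. Any wider unfilled margin will remain largely vacant. Its ratio would come from background light, and I might read that as a dramatic pH shift, in either direction, just where acetate is highest.

I should therefore expect meaningless values nearest the plug, and real ones farther out. Non-swimmers can be practically absent beside agarose, probably because a stagnant layer survives loading. I'll plot cell density first, in strips no wider than 10 µm from the actual gel edge, and discard ratios wherever cells are too few. For the innermost region I need swimmers carrying the sensor, ideally ones that don't steer in response to acetate, with the same swimmers around a buffer plug as the baseline. I'll confirm that they populate those strips before converting any ratio to pH.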